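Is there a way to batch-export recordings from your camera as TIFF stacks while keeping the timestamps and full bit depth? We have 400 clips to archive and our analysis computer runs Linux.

Usually, yes, though the exact route depends on the camera model and file format. I'd use batch conversion in the camera's desktop software, on Windows if necessary, since the TIFFs will open fine on Linux.

- Choose 16-bit multipage TIFF for anything recorded above 8 bits, with lossless or no compression. Use BigTIFF or numbered frames for stacks over 4 GB.
- Turn off gamma, automatic contrast and overlays, which alter pixel values.
- Export per-frame timestamps to a companion text or XML file, because TIFF export often drops them. Save the frame rate, exposure and trigger time too.

If there is no batch option, script the conversion on Linux. Python's PIMS reads Phantom CINE and NorPix SEQ files, including frame times, and tifffile writes the stacks. For microscopy formats, loop Bio-Formats' bfconvert over the folder to produce OME-TIFF. If timestamps aren't available, frame number divided by frame rate gives relative time, provided the rate was constant and no frames were dropped.

Convert one clip first and compare its frame count, timestamps and pixel values with the original. Some exporters scale 12-bit values by 16, which loses nothing but is worth recording. Use that clip to estimate storage for all 400, and archive the originals alongside the TIFFs with checksums.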